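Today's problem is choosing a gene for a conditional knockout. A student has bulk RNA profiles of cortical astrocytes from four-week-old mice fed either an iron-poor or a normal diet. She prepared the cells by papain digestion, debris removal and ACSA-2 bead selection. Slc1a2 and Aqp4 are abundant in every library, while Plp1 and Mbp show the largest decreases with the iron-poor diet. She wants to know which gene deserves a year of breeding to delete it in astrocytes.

Profiles like hers arise by adding together the RNA of every cell that the magnet held. ACSA-2 recognises ATP1B2, which some oligodendrocyte-lineage cells probably display as well. In forebrain of this age, the product may be just 60% astrocytes, with O4-positive cells supplying about a third. Abundant astrocyte markers identify only the majority. If the diet alters the number of oligodendroglia coming along, myelin transcripts will shift even when astrocytes have not changed.

She should therefore make cleaner preparations before choosing anything. Debris removal spares intact cells, and an extra column recaptures whatever has bound beads. The decisive change is to take out O4-positive cells before any ACSA-2 beads enter the tube.

Here is the sequence for up to ten million cells, subject to your datasheets. The buffer is cold PBS with 0.5% BSA, incubations are at 2–8°C, and spins are 300 × g for 10 minutes.

Pool about five mice per replicate, dissociate, and remove debris and red cells. Block Fc receptors for 10 minutes, then add the recommended dose of anti-O4 beads for 15. Wash, spin, resuspend in 500 µL and load a rinsed MS column on the magnet. Wash three times with 500 µL. Keep the flow-through and washes, because the astrocytes are there.

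Spin them down and label for 15 minutes with 10 µL ACSA-2 beads in 100 µL total. Wash, spin, load a fresh column in 500 µL and wash as before. Elute off the magnet in 1 mL and repeat on another column. Reserve an aliquot, then pellet and lyse the remainder.

Expect something like 85% astrocytes and 5–10% O4-positive cells. These estimates have little replication behind them, so she should pilot a split suspension with and without depletion, measuring yield, viability, ACSA-2 and O4, and then check both diet groups. Even if Plp1 remains a hit, breeding should wait until in situ hybridization places it clearly inside astrocytes.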